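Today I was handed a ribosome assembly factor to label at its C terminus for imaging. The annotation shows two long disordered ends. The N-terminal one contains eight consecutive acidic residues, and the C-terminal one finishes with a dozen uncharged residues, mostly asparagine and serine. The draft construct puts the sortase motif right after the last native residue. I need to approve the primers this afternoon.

Does that acidic run matter? It would if it led straight into the motif, since such clusters can slow ligation even in a floppy tail. Then I would insert a glycine and allow hours, or use a longer glycine-serine spacer for speed. But this run is at the opposite end of the protein. The five residues before my motif are uncharged and clear of the fold, so I have no reason to add a spacer. I'll approve the direct fusion, keep the standard glycine after the motif, and run my usual pilot.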